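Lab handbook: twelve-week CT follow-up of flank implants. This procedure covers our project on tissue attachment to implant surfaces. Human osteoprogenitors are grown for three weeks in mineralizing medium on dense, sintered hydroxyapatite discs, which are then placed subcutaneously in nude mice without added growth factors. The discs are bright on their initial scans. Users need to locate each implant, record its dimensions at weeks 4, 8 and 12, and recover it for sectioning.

CT contrast arises because mineral attenuates X-rays more strongly than the surrounding soft tissue. When that mineral is a culture-grown deposit in a hydrogel implanted without BMP-2, it can resorb after about five weeks, so measurements should finish by week 3. Here the signal comes from dense, sintered hydroxyapatite, which resorbs very slowly and stays visible whatever the cells do. Follow the normal twelve-week schedule.

1. Scan each disc before surgery, so that it has its own reference dimensions.

2. Rescan at weeks 4, 8 and 12 with unchanged settings and a calibration phantom, so that scanner drift is not mistaken for a change in the implant.

3. Apply the same beam-hardening correction and threshold each time, because dense ceramic can produce artifacts that shift its apparent edge.

4. Record position, diameter and thickness, so that movement or damage is noticed before harvest.

5. Recover each disc with its surrounding tissue at week 12 and prepare resin sections. Histology is needed because a bright disc does not demonstrate tissue attachment or new bone.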